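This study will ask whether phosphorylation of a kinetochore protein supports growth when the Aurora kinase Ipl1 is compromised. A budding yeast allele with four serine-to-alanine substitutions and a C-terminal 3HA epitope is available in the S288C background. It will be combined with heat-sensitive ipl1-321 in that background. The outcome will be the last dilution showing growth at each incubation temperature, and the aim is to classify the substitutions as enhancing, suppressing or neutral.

Tagged and untagged versions of one phosphosite allele can give opposite genetic interactions. The known example is net1-6cdk in W303, which suppresses several mitotic exit mutants when untagged but is briefly reported to worsen two when tagged with TEV-9Myc. The tag and a hidden strain difference are both possible causes. Whether this extends to 3HA, kinetochore genes or S288C is not established, so we will check our allele directly.

**Strains.** We will introduce the four substitutions alone at the native locus in S288C, confirm them by sequencing, and cross the allele to ipl1-321.

**Primary comparison.** Tenfold dilutions of the untagged double mutant will be scored against both single mutants and wild type. Temperatures will span those at which ipl1-321 grows and fails, so that either direction of change is visible.

**Secondary comparison.** The tagged double will share those plates. Agreement will show that the tag is not deciding this interaction. Disagreement will prompt tests of a tagged wild type and independent isolates before any cause is assigned.

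**Decision.** The substitutions will be classified from the untagged allele, even if the tagged effect is larger.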